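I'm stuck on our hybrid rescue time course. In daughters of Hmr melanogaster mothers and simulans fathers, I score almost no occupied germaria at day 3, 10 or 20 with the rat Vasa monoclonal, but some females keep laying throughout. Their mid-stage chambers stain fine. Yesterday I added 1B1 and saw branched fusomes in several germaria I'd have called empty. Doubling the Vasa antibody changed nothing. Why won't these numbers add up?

Your Vasa stain is almost certainly missing germ cells. The DSHB rat monoclonal recognizes only melanogaster Vasa, and these hybrids can show only simulans Vasa until about stage 3. Occupied germaria then look empty while older chambers stain, and extra antibody won't help. Branched fusomes mark germline cysts, and laying at day 20 implies a working germline, so the counts underestimate rescue.

The delay may vary with strain and age, so check each time point. Stain teased hybrid and parental ovarioles overnight in 0.3% Triton with the monoclonal, 1B1 and a rabbit polyclonal Vasa that labels both parents' germaria. Set exposure on hybrid germaria, which may be faint. Germaria positive with only the polyclonal are your misses. If teasing restores the monoclonal signal, suspect poor penetration of this IgM instead.

Rescore all three ages as occupied over total germaria using the polyclonal, 1B1 and DAPI, expecting many to be truly empty. Record round spectrosomes beside the cap cells separately from branched fusomes to distinguish stem cell maintenance from remaining cysts.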